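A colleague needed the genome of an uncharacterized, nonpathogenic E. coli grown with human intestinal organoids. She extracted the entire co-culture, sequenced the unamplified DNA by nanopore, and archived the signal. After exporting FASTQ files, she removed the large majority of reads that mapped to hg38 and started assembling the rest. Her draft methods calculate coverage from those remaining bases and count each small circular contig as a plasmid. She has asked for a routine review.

Unmapped reads arise from bacteria, but also from human repeats missing from hg38 and probably from poor basecalls. Her coverage is therefore likely overstated, and those repeats can tangle contigs or close into convincing circles. Native E. coli DNA offers better evidence of origin, because it carries Dam adenine methylation and human DNA does not.

She should return to the signal, call 6mA, and keep the MM and ML tags. After subtraction against a complete human reference, she should score Dam sites within each read as M/(M + U), where M counts probabilities above 0.8 and U counts those below 0.2. A tentative threshold is 0.5 with at least three calls, tuned so that human-mapped reads almost never qualify. Only qualifying reads should supply the coverage estimate and assembly.

Each reported plasmid should be methylated and have no match to human repeats. Apparent absences need PCR and a search of discarded reads. Because validation is limited to one strain on older pores, she should compare against her original assembly and one from equally many random unmapped reads.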